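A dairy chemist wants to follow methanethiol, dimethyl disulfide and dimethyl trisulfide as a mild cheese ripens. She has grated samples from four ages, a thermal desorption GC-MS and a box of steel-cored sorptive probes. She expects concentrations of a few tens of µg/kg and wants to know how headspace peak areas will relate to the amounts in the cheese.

Each peak reflects the amount collected, minus what is destroyed, plus what is formed. Coating affinity addresses only the first term. If thiol oxidizes on steel, its peak shrinks while polysulfide peaks grow. That mechanism is unproven, but steel-cored probes, even with carbon coatings, can miss methanethiol entirely.

It follows that the sampler should avoid steel while supplying surface area for uptake and volume for capacity. A thin-film SPME device provides the area, and one glass-jacketed PDMS stir bar adds the volume. Uptake also takes time, so suspend both, conditioned, above 3 g of cheese with internal standard in a sealed 20 mL vial for about 150 minutes at 40 °C, unstirred. To sum their loads, desorb them in one tube, splitless, at 240 °C. Matrix standards then convert response to concentration.

Laboratories disagree about these effects, so test the reasoning in cheese. Add methanethiol alone near 10 µg/kg. Its peak should rise while the other two stay level.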